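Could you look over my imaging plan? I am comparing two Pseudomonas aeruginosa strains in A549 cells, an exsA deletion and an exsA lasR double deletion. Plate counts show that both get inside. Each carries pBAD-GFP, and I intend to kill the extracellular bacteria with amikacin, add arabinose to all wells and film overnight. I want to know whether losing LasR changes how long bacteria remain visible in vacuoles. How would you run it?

Go ahead with the same inducible label in both strains. That design causes trouble when a strain has a working type III secretion system, because inducing the plasmid can reduce secretion and cytoplasmic spread. Such a strain would need a secretion-promoter GFP reporter. Both of yours lack ExsA, the system's activator, so they have no type III secretion to lose, and neither could switch that reporter on.

1. Seed matching wells and grow both strains under the same conditions. Infect at a multiplicity of 10, and plate the inocula to confirm that the doses were similar.
2. At 3 hours, change to medium containing 200 µg/mL amikacin and propidium iodide. The antibiotic kills extracellular bacteria, and the dye marks host cells with damaged membranes.
3. At 3.5 to 3.75 hours, bring every well to 1% L-arabinose. For example, add 50 µL of 10% stock to 450 µL of medium. Inducing at this point leaves killed bacteria dark, whereas constitutive GFP would keep them glowing on the cell surface.
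4. Image the same fields hourly from 4 to 20 hours, using identical settings for both strains. Allow for the time GFP takes to accumulate in the earliest frames.
5. Score location only in invaded cells that exclude propidium iodide. Follow each cell and note how long it contains fluorescent vacuolar bacteria. Record host death separately so that it is not counted as bacterial clearance.
6. Repeat on separate days, and compare the strains using each independent infection as a replicate.

Heavy GFP expression can burden any strain, so state that persistence was measured under induction. For your question, identical labeling is the appropriate comparison.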